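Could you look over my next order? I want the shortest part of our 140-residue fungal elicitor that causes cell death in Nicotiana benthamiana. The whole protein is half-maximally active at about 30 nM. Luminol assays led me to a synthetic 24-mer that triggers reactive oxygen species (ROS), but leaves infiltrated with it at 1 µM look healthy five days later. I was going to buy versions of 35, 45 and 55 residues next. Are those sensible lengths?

Hold the order, because your 24-mer may already be long enough. A free peptide can trigger ROS without visible death even though the same segment kills when attached to a carrier. Lengthening peptides could overstate your minimum.

Express the core, the core with four native residues on each side, and stepwise truncations in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Purify them on nickel resin and do not cleave them. Infiltrate each at 1 µM, comfortably above your half-maximal dose, with identically purified MBP and the full-length fusion on every leaf. Include the free 24-mer too, since the evidence comes from a single elicitor family and yours may behave differently.

Score on days two to five in three independent experiments. Call a segment inactive at this dose only if its fusion repeatedly resembles MBP while a longer fusion kills. Confirm the insert by mass, as a gel will barely show its loss.

Keep using peptides for ROS, and report each minimum with its readout, format and dose.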